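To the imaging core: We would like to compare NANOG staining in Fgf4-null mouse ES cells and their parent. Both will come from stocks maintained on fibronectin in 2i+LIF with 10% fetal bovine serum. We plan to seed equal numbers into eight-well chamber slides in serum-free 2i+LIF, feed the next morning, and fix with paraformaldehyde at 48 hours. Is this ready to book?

Reply: We look twice whenever a signalling mutant is given its parent's defined medium, since a loss that is tolerated briefly can become costly over many passages. Fgf4-null cells are a case in point. For reasons still unknown, they can proliferate severely more slowly in serum-free 2i+LIF, even though MEK is inhibited anyway.

That problem belongs to long-term culture without serum, however, and your cells will go without it for just two days. Maintaining them in 2i+LIF plus 10% serum, then withdrawing it at least a day before measurement, is the recommended way to handle this line. Your parent shares that history too.

Go ahead and book. Seed equal numbers, fix at 48 hours, and image both lines with the same settings.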